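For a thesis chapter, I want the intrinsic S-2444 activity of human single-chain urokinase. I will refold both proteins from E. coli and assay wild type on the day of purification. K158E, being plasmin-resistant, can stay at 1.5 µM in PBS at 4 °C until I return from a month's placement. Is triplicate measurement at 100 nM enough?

What stands out is that only the mutant has to wait. Uninhibited refolded wild type gains about tenfold over a month at 4 °C, and K158E's measured activity also rises slightly despite its plasmin resistance. With so faint a signal, that matters, and triplicates won't correct it.

Store either protein in 10 mM benzamidine, then remove it by size exclusion and assay right away. The benefit's size isn't established, so compare replicate mutant readings before and after your placement against a two-chain standard. In the chapter, give both values as upper bounds on the zymogen's own activity.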